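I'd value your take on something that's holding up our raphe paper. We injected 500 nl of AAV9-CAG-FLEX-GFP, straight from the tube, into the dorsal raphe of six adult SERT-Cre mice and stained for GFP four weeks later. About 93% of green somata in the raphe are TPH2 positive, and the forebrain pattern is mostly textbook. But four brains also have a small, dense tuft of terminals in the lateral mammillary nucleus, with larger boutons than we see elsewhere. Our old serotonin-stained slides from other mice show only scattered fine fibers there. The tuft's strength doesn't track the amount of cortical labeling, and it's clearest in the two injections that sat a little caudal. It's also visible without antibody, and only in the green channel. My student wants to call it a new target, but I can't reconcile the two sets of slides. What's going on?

My bet is that the tuft comes from nonserotonergic neurons in the dorsal tegmental nucleus of Gudden. It lies beside the caudal dorsal raphe and sends a dense, largely GABAergic projection to the lateral mammillary nucleus. That fits your caudal injections, large boutons and serotonin slides, and 93% specificity within the raphe says nothing about cells outside it.

There are two plausible routes to labeling them:

1. Cre-independent expression is likeliest. FLEX preparations contain some already recombined genomes, which matter with 500 nl of undiluted virus and a strong promoter. Try 100 to 150 nl at about 1 to 2 × 10¹² vg/ml, slightly more rostrally.
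2. Those neurons may express Cre in your line. Dilution would then be unreliable, so use tighter placement or another driver, such as Pet1-Cre.

First, search your existing caudal sections for green, TPH2-negative somata in Gudden's nucleus, and see whether their number tracks tuft strength across all six brains. Costain the tuft for SERT and serotonin, which I expect to be negative, and an adjacent section for VGAT, which should be positive. Use confocal stacks and require the marker to follow the GFP fiber through successive planes, since axons can cross by chance. Nearby serotonin fibers at the same depth will show whether staining worked. Then inject two or three Cre-negative littermates caudally with the original lot and dose. A tuft there establishes leak.

I wouldn't claim a new target unless the boutons carry serotonergic markers and retrograde tracing labels TPH2-positive raphe cells. Otherwise, report it as off-target labeling. Costain your other terminal fields too, starting with sparse or unexpected ones, and map only those where the GFP axons are confirmed.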